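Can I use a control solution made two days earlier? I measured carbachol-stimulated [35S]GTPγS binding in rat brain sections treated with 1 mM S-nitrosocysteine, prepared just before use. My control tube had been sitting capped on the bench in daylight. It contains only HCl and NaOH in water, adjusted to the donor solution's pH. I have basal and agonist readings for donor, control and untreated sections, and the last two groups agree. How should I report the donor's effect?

Subtract each treatment's own basal binding, then normalize as usual. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Separate basal values matter because fresh donor can raise binding without any agonist. Calculate this for each animal, and report the vehicle result alongside the donor result.

The age of a control becomes a concern when the tube originally held an S-nitrosothiol. S-nitrosocysteine left for a couple of days in light and air can strongly suppress receptor-stimulated binding, probably through its decomposition products. Such a stock needs testing as a treatment in its own right.

Your tube never contained donor, nitrite or thiol. It is essentially salt water, so those products cannot have formed, and its agreement with the untreated sections is what you would expect. Keep your data and use the control as planned.

A value above 100 means that fresh donor enhanced the muscarinic response. If you later want to attribute that to S-nitrosylation, add thiol reversal and a second fresh S-nitrosothiol.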